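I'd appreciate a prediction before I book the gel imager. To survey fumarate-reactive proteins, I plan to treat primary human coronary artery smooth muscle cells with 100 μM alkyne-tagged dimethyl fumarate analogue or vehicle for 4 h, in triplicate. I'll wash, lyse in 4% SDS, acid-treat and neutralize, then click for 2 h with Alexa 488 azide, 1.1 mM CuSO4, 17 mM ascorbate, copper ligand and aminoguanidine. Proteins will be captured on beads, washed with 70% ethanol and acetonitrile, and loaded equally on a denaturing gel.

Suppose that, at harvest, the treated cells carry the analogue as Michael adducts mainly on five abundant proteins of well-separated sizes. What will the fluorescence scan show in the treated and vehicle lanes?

Let's follow one adduct from the moment of harvest. It sits on a cysteine as a thioether, with the alkyne as its only handle. The wash removes most free probe, and then 4% SDS unfolds its protein and stops the enzymes around it. It next meets acid, neutralization, two hours of click chemistry and the solvent washes.

Could it lose its handle along the way? If the alkyne is attached through an ester, hydrolysis would make the adduct invisible, and we might also wonder about reversal of the Michael addition. But esterases had their chance before harvest, when we are told the analogue is still attached. Erasing the bands afterwards would take nearly complete chemical cleavage, which brief acid exposure and a few hours near neutral pH are unlikely to cause. We just need to avoid an alkaline overshoot or prolonged boiling. Once clicked, the dye is held by a stable triazole and stays with the protein on the beads.

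Now let's take a neighbouring protein that carries no adduct. Could it light up anyway? Dye can stick to it, and copper can promote side reactions between leftover alkyne, azide and thiols. To mislead us, these would have to rival covalent labelling concentrated on five abundant proteins. Little free probe survives the cell wash, the ligand and aminoguanidine limit copper and ascorbate damage, and the bead washes and denaturing gel remove noncovalently bound dye. We expect a faint haze at most, and the vehicle lane will show the part that comes from the dye alone.

So we should see five distinct fluorescent bands in each treated lane, at about those proteins' molecular weights, perhaps over weaker minor bands. Their brightness will follow the amount of adduct and need not be equal. Vehicle lanes should be nearly dark, apart from faint background and possibly free dye at the front. We can book the imager.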